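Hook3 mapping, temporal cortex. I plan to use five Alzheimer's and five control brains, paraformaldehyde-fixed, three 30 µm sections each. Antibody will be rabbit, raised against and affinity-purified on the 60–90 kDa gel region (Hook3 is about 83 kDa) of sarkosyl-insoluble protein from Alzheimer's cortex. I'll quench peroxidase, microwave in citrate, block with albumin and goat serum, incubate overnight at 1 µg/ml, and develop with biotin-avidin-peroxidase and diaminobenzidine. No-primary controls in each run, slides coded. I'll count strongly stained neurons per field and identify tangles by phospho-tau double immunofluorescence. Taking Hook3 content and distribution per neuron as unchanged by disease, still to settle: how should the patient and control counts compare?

The step I'd look at hardest is how the antibody is made. Sarkosyl-insoluble protein from Alzheimer's cortex is the standard preparation of paired helical filaments, and their hyperphosphorylated tau runs at roughly 60, 64 and 68 kDa, with a smear above. Your gel slice will therefore be rich in tau, while any Hook3 is probably a minor component. The rabbit will respond to that tau, and affinity purification on the same material will retain those antibodies. Even a modest anti-tau fraction would light up tangles, where antigen is densely packed, and here it could well be the majority.

Your checks would miss this. No-primary sections will be clean, and overlap with phospho-tau will look like Hook3 being recruited to tangles.

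Citrate heating can also expose endogenous biotin, which the avidin complex detects. That would show in the no-primary sections, though, and is unlikely to rival the tangle signal.

So even with Hook3 unchanged, expect clearly more strongly stained neurons in patients, largely matching the phospho-tau-positive cells, probably with neuropil threads and plaque neurites too. Controls should show few, apart from occasional age-related tangles. That difference would tell you nothing reliable about Hook3. I'd switch to an antibody against recombinant Hook3 or a unique peptide, validated on knockout cells and checked against filament tau. If you keep this one, test whether staining survives absorption with Hook3-depleted filament tau and disappears with recombinant Hook3.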